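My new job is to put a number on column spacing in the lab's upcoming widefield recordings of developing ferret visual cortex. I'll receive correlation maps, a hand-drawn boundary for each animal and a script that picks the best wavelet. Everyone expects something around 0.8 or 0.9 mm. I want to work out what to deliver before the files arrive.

What would the script say if the cortex had no columns? It would still pick a winner. Uniform maps within these boundaries come out around 0.9 mm, most likely because the wavelet matches the bounded region itself. So I could meet everyone's expectations without measuring any biology.

That means I need two numbers per ferret. One is the average best wavelength over its seeds. The other comes from the same script and boundary, with a constant replacing the correlations. I'll test them as pairs across animals and show the confidence interval of the gap.

I should read the preprocessing first. If subtracting the mean turns my constant into nothing, I'll try a smooth, nonrepeating falloff with noise matched to the recordings. I'll keep the filter wide too, so that I don't create ripples myself.

Then I need to look at the pictures. Do patches recur, or does correlation just slide down almost linearly with distance?

A tie with the uniform map wouldn't let me declare columns absent. I'll deliver both numbers for every animal, and use the word "spacing" only for groups with recurring patches and a clear gap.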